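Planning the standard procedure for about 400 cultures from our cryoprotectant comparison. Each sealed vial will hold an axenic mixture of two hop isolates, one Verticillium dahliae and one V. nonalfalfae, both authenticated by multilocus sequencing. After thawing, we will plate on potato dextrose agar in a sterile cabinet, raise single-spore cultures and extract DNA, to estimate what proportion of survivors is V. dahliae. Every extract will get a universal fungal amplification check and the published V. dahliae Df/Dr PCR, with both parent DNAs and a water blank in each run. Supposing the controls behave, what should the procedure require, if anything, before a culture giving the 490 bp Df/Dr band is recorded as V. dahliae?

The strongest objection to Df/Dr as an identification is that its target is not confined to V. dahliae. The hybrid V. longisporum includes a lineage carrying V. dahliae-type ribosomal sequence, which can give the same band. That would matter for unknown field isolates. These vials, however, are sealed, axenic and stocked with two sequenced isolates, and they are plated in a sterile cabinet. There is no credible route by which a third Verticillium enters.

The assay therefore only has to distinguish one parent from the other, and every run tests exactly that. If this V. nonalfalfae isolate cross-reacted under the cycling conditions, its control lane would show it. Contaminated reagents would show in the water blank. Sporadic transfer between tubes can escape a blank, but nothing here suggests it would be frequent enough to shift a proportion appreciably. Failed extractions, which would otherwise inflate the V. nonalfalfae count, are caught by the universal amplification.

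A culture containing both species would be scored as V. dahliae, because the band reveals nothing about what else is present. That would be a real bias if DNA came from colonies on the original mixed plate. Single-spore isolation already deals with it. A stable interspecific hybrid could also score positive, but it would require cell and nuclear fusion, and freezing a mixture gives no reason to expect that at a measurable frequency. A second species-specific PCR or sequencing of some 400 cultures would add considerable work with little prospect of changing the cryoprotectant comparison.

Require nothing further. With the controls behaving, record any single-spore culture giving the 490 bp band as V. dahliae. I am confident that this is sufficient for a closed mixture of these two authenticated isolates.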